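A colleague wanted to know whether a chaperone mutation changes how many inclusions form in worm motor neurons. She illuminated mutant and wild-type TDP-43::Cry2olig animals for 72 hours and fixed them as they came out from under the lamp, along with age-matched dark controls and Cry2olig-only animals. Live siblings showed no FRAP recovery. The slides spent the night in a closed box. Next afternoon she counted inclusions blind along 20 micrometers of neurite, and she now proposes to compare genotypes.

The worms were fixed at lights-off, so the slides record the inclusion burden at the end of induction. Her comparison can go ahead.

A night in darkness matters when the animals spend it alive. In living neurons, TDP-43::Cry2olig inclusions can show no FRAP recovery after six hours and yet be dissolving by about twelve, with the signal ultimately mostly nuclear again. Labs do not all see the same behavior, so anyone planning a delayed live assay should count inclusions in separate cohorts over a day and test before the counts fall. Here, fixation stopped those cellular processes before the wait began, and a lifetime curve would not change the answer.

She should subtract each genotype's dark-control mean from its illuminated mean, then compare those differences across independent plates and report the uncertainty. The usual check for similar transgene expression applies, and the Cry2olig-only slides show how much clustering the tag produces alone. Her conclusion should describe inclusion number after 72 hours of light, which is what she set out to measure.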